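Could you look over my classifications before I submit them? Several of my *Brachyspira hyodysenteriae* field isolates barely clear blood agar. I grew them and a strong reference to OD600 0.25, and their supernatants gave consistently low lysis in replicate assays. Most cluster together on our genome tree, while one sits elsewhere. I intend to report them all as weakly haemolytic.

Test denser cultures first. Some strains look weak on plates and at 0.25 but become fully haemolytic later, which early replicates cannot reveal. Collect supernatants at OD600 0.25 and 0.55, with a matched strong reference and weak control at each. Begin with the isolate outside the cluster, alongside one cluster member. Report as weak only those clearly below the reference both times. Any that catch up are strong in capacity and density dependent, and those awaiting retesting remain unresolved. Since 0.55 is not a validated threshold, harvest later if activity keeps climbing.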